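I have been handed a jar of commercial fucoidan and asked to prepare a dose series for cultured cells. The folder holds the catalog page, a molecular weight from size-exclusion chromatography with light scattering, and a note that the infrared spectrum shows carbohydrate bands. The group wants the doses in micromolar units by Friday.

A powder containing no detectable fucoidan can still give a believable molecular weight and carbohydrate bands, so nothing in this folder establishes identity. I need evidence of fucose and sulfate in this lot. I will look for the sulfate band at 1210–1260 cm⁻¹, have an acid hydrolysate analyzed by sugar chromatography, and request combustion analysis for sulfur. Fucose should be a major component, and the sulfur result should support the spectrum. If fucose or sulfate is missing, I will replace the jar. Micromolar doses must wait until both are confirmed.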